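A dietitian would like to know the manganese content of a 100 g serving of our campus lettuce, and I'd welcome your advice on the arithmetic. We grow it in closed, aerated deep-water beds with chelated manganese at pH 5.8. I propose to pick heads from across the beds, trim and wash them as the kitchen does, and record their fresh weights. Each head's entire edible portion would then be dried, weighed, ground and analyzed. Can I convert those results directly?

Yes, the standard conversion applies. Multiply manganese concentration in mg per gram of dry tissue by the ratio of dry mass to fresh mass, then by 100 g. If a head contained 0.06 mg/g and were 5% dry matter, a serving would provide 0.3 mg.

There is a trap with this growing system, but it catches people who infer plant content from the nutrient solution. In closed, aerated deep-water lettuce, something like half the added manganese cannot be found in either the crop or the water. Assigning all the depleted manganese to the plants therefore roughly doubles their measured content.

Your number will come from the food itself, so the fate of the other manganese has no bearing on it. Grinding the entire edible portion also combines young and mature leaves in the proportions people eat, and leaving out roots is correct for a serving.

Calculate the value for each head, and send the dietitian the average and the spread without any adjustment.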